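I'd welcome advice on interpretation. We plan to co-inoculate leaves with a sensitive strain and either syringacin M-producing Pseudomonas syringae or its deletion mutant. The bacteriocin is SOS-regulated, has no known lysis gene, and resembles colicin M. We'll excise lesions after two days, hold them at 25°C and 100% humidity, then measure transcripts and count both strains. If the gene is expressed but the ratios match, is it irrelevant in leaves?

You would have evidence that something is being made, while its effect depends on its getting somewhere else. Whenever a molecule is held at the wrong site, an assay understates what it can do. The actin-building protein DAAM1, for instance, seems ineffective when summoned to the membrane with a drug, probably because actin filaments tether it elsewhere. Its effect emerges after they are briefly dissolved.

In your lesions the restraint is probably the intact producer cell. Matching ratios would show only that there is no detectable benefit under constant humidity, and you could overlook one that appears when leaves dry and are wetted again.

Expression of syringacin M doesn't ensure suppression, even when boosted with mitomycin C. Drying releases the protein, probably from dying cells, and the effect shows after regrowth. So dry a set of excised lesions from each mixture for two days at about 33% humidity, over saturated MgCl₂. Mist them, hold them for two days at 100% humidity and 25°C, and then count. Evidence is limited to one strain pair, but look for a roughly tenfold rise in the producer-to-sensitive ratio while the mutant's ratio stays put.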